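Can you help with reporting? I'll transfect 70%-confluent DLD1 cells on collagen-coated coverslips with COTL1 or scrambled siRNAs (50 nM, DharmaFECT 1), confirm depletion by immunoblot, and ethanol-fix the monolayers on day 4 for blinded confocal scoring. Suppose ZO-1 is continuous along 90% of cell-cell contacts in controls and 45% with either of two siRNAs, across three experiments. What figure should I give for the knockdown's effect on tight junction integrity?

Scoring ZO-1 continuity relies on a confluent, polarised epithelium that normally draws an unbroken line at each contact, as classic models such as MDCK do. DLD1 cells form such junctions, and 90% continuity in controls shows that the collagen, culture period and ethanol fixation preserve them adequately.

One concern is that knockdown starts before confluence, so slower division or migration could leave younger junctions that look defective. From 70% coverage, however, the cells need only about half a doubling, roughly a day or less, to close the sheet. Even at half the normal growth rate, they should be confluent well before day 4, and much of that growth precedes full protein depletion. Scoring existing contacts also excludes bare gaps. A delay is therefore unlikely to explain a halving, while agreement between two siRNAs argues against off-target effects.

The remaining consideration is what the number measures. Each contact is classed as continuous or not, and permeability does not scale linearly with that score, because a few breaks can carry much of the leak. The figure should therefore be named as ZO-1 continuity, a structural measure of junction integrity. A figure for barrier function would require resistance or tracer measurements.

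A suitable report is: "COTL1 knockdown reduced the proportion of cell-cell contacts with continuous ZO-1 from 90% to 45% with each of two siRNAs, a fall of 45 percentage points, or 50% relative to scrambled controls." Each siRNA should have its own confidence interval, calculated across the three experiments.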